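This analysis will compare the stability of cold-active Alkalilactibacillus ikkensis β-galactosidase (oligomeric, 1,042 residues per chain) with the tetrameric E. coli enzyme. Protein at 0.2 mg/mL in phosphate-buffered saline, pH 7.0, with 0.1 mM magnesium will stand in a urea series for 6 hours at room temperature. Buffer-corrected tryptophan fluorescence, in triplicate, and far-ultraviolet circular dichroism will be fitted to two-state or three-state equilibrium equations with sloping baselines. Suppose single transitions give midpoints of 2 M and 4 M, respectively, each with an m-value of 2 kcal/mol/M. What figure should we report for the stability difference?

Multiplying each midpoint by its m-value gives 4 and 8 kcal/mol, but subtracting these requires reversible unfolding, so consider what else the conditions do. Urea generates cyanate, although six hours in fresh solution at pH 7 should cause little carbamylation. More seriously, intermediate urea concentrations separate subunits and expose sticky, partly folded domains. Saline screens their mutual repulsion, while 0.2 mg/mL protein and six hours give them ample opportunity to aggregate. Chains of about a thousand residues are unlikely to refold and reassemble freely under these conditions, and buffer subtraction will not reveal that. Irreversible loss can still give smooth curves by both methods.

The m-values are another warning. Complete cooperative unfolding of a chain this size should give very roughly 10 kcal/mol/M or more, so 2 suggests overlapping or partial transitions. Even reversible oligomer unfolding would need a model incorporating stoichiometry and concentration.

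I would report no free-energy difference. Report apparent midpoints of 2 M and 4 M, with the cold-active enzyme's about 2 M lower after six hours under these conditions. The 4 kcal/mol figure is probably an artefact of the model. Any free energy would require coincident unfolding and refolding curves, midpoints independent of incubation time, and a concentration series.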